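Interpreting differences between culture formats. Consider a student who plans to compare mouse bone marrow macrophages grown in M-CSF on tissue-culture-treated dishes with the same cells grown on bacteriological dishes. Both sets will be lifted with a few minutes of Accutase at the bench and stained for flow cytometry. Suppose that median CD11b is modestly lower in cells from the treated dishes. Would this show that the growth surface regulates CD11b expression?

That result alone would not show it, because the cytometer measures cells after detachment. On untreated dishes, 3 minutes of room-temperature Accutase leaves CD11b undisturbed in M-CSF macrophages. On treated dishes, even a short room-temperature digestion may affect it. The same reagent might therefore alter one arm of the comparison and spare the other.

The effect is established in GM-CSF macrophages on treated dishes. There, 5 minutes at room temperature plus 10 at 37°C shifts CD11b somewhat, while 10 minutes entirely at room temperature, with gentle scraping, gives values comparable to EDTA. That remedy cannot be assumed for M-CSF cultures.

The student should first divide replicate dishes of each type between the intended digestion and EDTA for 15 minutes on ice, followed by scraping. She should record yield and viability, then compare every marker of interest within matched live-cell gates. A discrepancy beyond replicate variation establishes harvest dependence, although it does not reveal which value is correct. She should attribute the CD11b difference to the growth surface only if it persists under both harvests.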